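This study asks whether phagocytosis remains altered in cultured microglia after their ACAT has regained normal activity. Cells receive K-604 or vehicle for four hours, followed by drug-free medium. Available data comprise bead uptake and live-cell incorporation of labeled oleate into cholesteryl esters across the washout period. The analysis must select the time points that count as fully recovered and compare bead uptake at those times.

Selecting times from oleate incorporation could mislabel residual inhibition as a lasting effect on phagocytosis. Cholesterol accumulated near the blocked enzyme inflates esterification after washout, even when values are normalized to total cholesterol. We will therefore lyse parallel wells in CHAPS, dilute them into phosphatidylcholine–taurocholate micelles containing excess cholesterol (1.8 mM), and measure ester formation from radiolabeled oleoyl-CoA per mg protein. Unwashed wells must show dose-dependent inhibition in this assay. Bead uptake will be compared only at times when micelle activity has leveled off at time-matched vehicle values.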